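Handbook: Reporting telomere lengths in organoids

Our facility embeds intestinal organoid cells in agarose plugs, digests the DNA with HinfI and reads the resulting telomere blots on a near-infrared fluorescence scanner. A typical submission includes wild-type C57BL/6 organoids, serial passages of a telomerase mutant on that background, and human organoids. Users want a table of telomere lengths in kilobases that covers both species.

These smears arise because HinfI leaves each telomere attached to all the DNA back to the nearest cutting site. That stretch averages roughly 10 kb in mice but only a few kilobases in humans. An uncorrected table can therefore show equal lengths when the mouse repeats are far shorter.

1. Quantify digested DNA fluorometrically from a portion of each plug and load equal masses, because loading differences would mimic differences in repeat content.
2. Run the mouse series together and probe it denatured, so that signals are comparable.
3. Calculate total signal I = ΣODᵢ and mean size M = I/Σ(ODᵢ/Lᵢ), where ODᵢ is background-subtracted intensity at size Lᵢ.
4. Fit M = S + kI. The intercept S is the length remaining without repeats. Inspect the plot, since interstitial repeats can distort it.
5. Tabulate M, M − S and the uncertainty. Correct human samples separately, because their offset differs.
6. Lacking a series, subtract 10 kb and mark the value approximate. This figure rests on C57BL/6 material cut with HinfI, so recalibrate for other strains or enzymes.
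7. When M nears S, recommend nanopore sequencing, because the uncertainty then rivals the answer.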